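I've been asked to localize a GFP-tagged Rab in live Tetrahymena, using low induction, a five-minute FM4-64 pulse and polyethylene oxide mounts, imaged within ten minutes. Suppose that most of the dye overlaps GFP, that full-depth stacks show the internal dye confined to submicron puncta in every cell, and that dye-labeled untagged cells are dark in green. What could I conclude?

These are live cells held still, and holding a cell can provoke changes that then look native. Merely trypsinizing cultured cells off their dish shuts down a sensor for the signalling protein TC10. In mounted Tetrahymena the danger is apparent multivesicular phagosomes, possibly a stress reaction, which build up over time and concentrate FM4-64. Cells rich in them have to be left out, since they could push overlap either way.

For that bias, however, some dye must sit in phagosome-sized bodies, several microns across. Here it would all be in tiny puncta, top to bottom, in every cell. These are just the early, unaffected cells for which the method works. I'd keep them all, report the ordinary overlap scores, and conclude that the tagged Rab associates with compartments receiving newly endocytosed membrane.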